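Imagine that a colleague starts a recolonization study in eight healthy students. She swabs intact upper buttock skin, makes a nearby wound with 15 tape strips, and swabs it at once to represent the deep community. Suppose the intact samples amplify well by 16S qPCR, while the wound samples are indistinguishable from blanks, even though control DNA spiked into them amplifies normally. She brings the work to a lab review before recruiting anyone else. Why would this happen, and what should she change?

The tape has removed the outer layers, which are the source of most bacterial DNA picked up by a swab. On this skin, about 15 strips can leave none detectable. What lies below is less certain. The stratum corneum may keep deeper layers sparsely colonized, or bacteria may persist beyond the swab's reach, perhaps in follicles. In either case, her wound samples cannot serve as a composition reference, and she needs to pick baseline and wound depths separately.

The threshold is thinly supported and is not the same in every lab, so she should begin with three to five volunteers. She should swab different patches after 0, 5, 10, 15 and 30 strips and quantify them beside swab, tape and extraction blanks. If 10 is reliably above the blanks and 15 isn't, the counts below apply. Otherwise, the first thing to try is her deepest reliable level as baseline, with the wound depth adjusted accordingly.

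1. Outline three 2 cm² patches on one upper buttock and give them 0, 5 and 10 strips. Ten is workable, though it has not been shown to be best.
2. Rub each firmly with a buffer-soaked swab, about 50 times back and forth. Yields will be low and may need pre-amplification.
3. On the other buttock, prepare a 2 cm² wound for every visit, using 15 strips. This leaves some stratum corneum, as glistening skin usually takes 30 to 70. Recolonization seems similar, but equivalence is unproven.
4. On days 1, 3, 7 and 14, sample a wound that has never been swabbed, because earlier swabbing can disturb it.
5. Match each follow-up to the same student's surface and deep samples, since individuals differ more than depths do.

She should keep the existing wound readings as measurements of remaining load and run the depth check before recruiting further.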